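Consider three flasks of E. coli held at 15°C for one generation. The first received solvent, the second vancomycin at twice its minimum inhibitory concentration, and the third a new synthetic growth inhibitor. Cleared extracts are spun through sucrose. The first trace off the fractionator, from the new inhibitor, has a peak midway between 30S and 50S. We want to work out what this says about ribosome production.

Absorbance counts RNA regardless of its history, and position reflects mass and shape. Therefore:

40S signal = unfinished subunits + damaged or other cosedimenting material.

The last term requires no ribosomal target. Hence even the vancomycin flask may yield a 40S peak, perhaps from lysis. Support for this is slim, so read that trace too.

One measurement cannot determine two terms, so we need properties peculiar to precursors. They form promptly, so look for labeled uridine in them minutes after dosing. They are under construction, so look for bound DeaD. They can be completed, so remove the drug and follow their label into 70S.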